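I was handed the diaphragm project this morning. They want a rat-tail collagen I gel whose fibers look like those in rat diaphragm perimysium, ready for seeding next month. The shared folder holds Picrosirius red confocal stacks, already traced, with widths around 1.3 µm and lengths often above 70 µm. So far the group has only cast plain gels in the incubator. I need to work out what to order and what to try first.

Plain gels sit at the finest extreme, so they're out. My instinct is 4 °C, but chilling is unlikely to bundle collagen as well as crowding. I'll order 8 kDa polyethylene glycol and aim for 100% fractional volume occupancy, near 200 mg/mL final. Longer chains filling that same volume would cost me width and length, maybe through viscosity. That means blending double-strength polymer in PBS half and half with neutralized collagen (2.25 mg/mL), giving it sixty minutes at 37 °C, then washing twice. The approach isn't widely validated, so I'll trace my fibers against those stacks.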